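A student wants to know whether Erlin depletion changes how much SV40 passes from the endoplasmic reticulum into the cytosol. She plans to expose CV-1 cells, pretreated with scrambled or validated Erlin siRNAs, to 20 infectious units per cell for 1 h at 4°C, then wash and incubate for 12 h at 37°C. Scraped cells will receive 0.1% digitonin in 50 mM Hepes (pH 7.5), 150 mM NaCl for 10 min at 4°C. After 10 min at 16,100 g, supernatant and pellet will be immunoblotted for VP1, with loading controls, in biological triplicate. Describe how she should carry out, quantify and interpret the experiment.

The main concern is that digitonin could open the ER and release trapped virus. At 0.1%, roughly 0.8 mM, 100 µl supplies 80 nmol against roughly 10–20 nmol of cholesterol in a million cells, enough to permeabilize the plasma membrane. The ER contains several-fold less cholesterol, however, and ten cold minutes should largely spare it. Because only a small share of virus reaches the cytosol, a few percent leakage could matter, but soluble luminal proteins should escape more readily than 45 nm virions and provide a sensitive check.

Sedimentation is a smaller concern. A roughly 240S virion travels only 1–2 mm during this spin, a modest loss shared by equal-volume samples. New VP1 should also contribute little, since late expression is barely beginning at 12 h.

The plan is sound. She should confirm knockdown, keep cell numbers and extraction volumes matched, and remove supernatants without disturbing pellets. Hsp90 should appear in the supernatant, while BiP or PDI remains in the pellet under both siRNA conditions. Brefeldin A, which blocks ER arrival, should largely eliminate supernatant VP1. Using unsaturated blots, she should normalize supernatant VP1 to Hsp90, express it relative to scrambled cells in each replicate, and compare total VP1 after correcting for the proportions loaded. Lower cytosolic VP1 with unchanged total indicates that Erlins promote cytosolic arrival, while unchanged or higher values suggest no detectable requirement or restraint, respectively. Unchanged VP1 in a Triton extract of the pellet, which is enriched for ER-localized virus, would help place any defect at ER exit.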